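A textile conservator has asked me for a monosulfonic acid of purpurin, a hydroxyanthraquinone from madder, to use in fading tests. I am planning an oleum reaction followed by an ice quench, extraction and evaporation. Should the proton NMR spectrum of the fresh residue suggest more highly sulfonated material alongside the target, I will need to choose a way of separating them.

Purpurin is a relative of emodin, whose worked-up oleum crude sheds its extra sulfonic acid groups in about three hours in room-temperature acetonitrile/hexane, leaving one monosulfonic acid. I can't assume purpurin follows suit, but if it does, separating early wastes product.

I'll compare equal weighed portions by quantitative proton NMR with an internal standard, one fresh and one stirred that way and evaporated entirely without heat. Signals lost without product gained will send me looking for precipitate or decomposition. If nothing changes, I'll separate. If product replaces the others, I'll stir the whole batch.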